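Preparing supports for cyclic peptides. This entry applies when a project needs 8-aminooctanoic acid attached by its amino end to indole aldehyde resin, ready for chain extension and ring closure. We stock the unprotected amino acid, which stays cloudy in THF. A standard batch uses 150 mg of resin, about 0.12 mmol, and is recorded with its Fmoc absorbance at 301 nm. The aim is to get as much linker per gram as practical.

The absorbance comes from linker that dissolved, formed an imine, was reduced and then accepted Fmoc.

1. Dissolve 20 equivalents in 7.5 mL of acetic acid, because suspended powder reacts poorly.
2. Add resin, 5 mL of anhydrous methanol and 5 g of 3 Å sieves to capture water. Trimethyl orthoformate costs about two thirds of the loading.
3. Shake at 37 °C for 18 hours, then decant the suspension, leaving the sieves behind.
4. Secure the linkage with NaBH3CN (30 equivalents, 18 hours). Vent in a hood, because hydrogen and HCN can escape.
5. Fmoc-protect and assay every batch, since the advantage is only lightly documented.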